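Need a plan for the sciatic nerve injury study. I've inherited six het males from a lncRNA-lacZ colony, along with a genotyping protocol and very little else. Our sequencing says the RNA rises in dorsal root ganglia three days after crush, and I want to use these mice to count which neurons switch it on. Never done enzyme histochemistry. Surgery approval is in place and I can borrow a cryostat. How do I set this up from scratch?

Start by breeding from those males, then run a small pilot to show that lacZ follows the RNA after injury. They are your only stock, so keep them out of surgery.

1. Confirm their genotypes and pair them with wild-type females of the same background. Get the allele map to see where lacZ starts and whether it is nuclear, neo remains or regulatory DNA was deleted. Ask for staining records from this exact allele. Replacements starting in exon 1 often work, but can fail to report even with an intact promoter and a knockout phenotype. Allow about three months for adult offspring, and use hets, since nulls may respond differently.

2. Pilot three crushed hets, two sham hets and two crushed wild types. The wild types matter because injury recruits macrophages with endogenous galactosidase activity. Borrow known lacZ-positive tissue too.

3. Match the crush used for sequencing. On day three, collect L3 to L5 ganglia from both sides, tracing the sciatic nerve back to identify them.

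4. Fix in 2% paraformaldehyde on ice for 30 minutes, since overfixation kills the enzyme. Wash, leave in cold 30% sucrose overnight and freeze in OCT. Cut 12 micron serial sections, putting injured and control ganglia on the same slides.

5. Rinse in PBS at pH 7.4 with 2 mM MgCl2, 0.02% NP-40 and 0.01% deoxycholate. Stain in that buffer plus 5 mM each of potassium ferricyanide and ferrocyanide and 1 mg/ml X-gal, added fresh from a 40 mg/ml stock in dimethylformamide. Incubate overnight at 37°C in a dark, humid box without CO2. Wash, postfix and counterstain with nuclear fast red.

6. Identify the neurons using anti-beta-galactosidase immunofluorescence on spare slides, since the blue deposit obscures fluorescence. Pair it with ATF3 for injured cells, and NF200, CGRP or IB4 for subtypes, remembering that the last two fall after injury.

7. Count blind, scoring only neurons with a visible nucleus in every fifth section. Report the percentage positive per mouse. About six mice per group is a reasonable start, adjusted from the pilot.

Before scaling up, compare the pattern with RNAscope for the native RNA in injured wild types. If the RNA is there and the positive control stains but injured hets are blank, suspect the allele. If the reporter is silent, faint or disagrees, do your counts by RNAscope instead.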